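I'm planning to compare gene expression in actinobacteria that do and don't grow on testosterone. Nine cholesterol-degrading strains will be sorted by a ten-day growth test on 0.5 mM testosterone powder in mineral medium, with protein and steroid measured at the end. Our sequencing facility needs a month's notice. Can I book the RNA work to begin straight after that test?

Your schedule depends on sorting nine different strains with one preparation, and a shared preparation penalises whatever it suits least. Chemists meet this when a solvent chosen to dissolve one light-driven catalyst speeds a rival's breakdown, making the rival look weak. In your case, plain powder could put capable strains among the nongrowers, and you would seek a genetic explanation for a delivery failure.

Leave time for a second round. Carrier needs are particular to each strain and steroid, for unknown reasons, and neither growth on cholesterol nor testosterone's higher solubility rules them out. Retest every negative with 0.5–1.5% methyl-β-cyclodextrin and separately with 0.05–0.5% tyloxapol, since one may work where the other fails. Use tolerated levels and matched steroid-free and uninoculated controls, and book the RNA work for after those results.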